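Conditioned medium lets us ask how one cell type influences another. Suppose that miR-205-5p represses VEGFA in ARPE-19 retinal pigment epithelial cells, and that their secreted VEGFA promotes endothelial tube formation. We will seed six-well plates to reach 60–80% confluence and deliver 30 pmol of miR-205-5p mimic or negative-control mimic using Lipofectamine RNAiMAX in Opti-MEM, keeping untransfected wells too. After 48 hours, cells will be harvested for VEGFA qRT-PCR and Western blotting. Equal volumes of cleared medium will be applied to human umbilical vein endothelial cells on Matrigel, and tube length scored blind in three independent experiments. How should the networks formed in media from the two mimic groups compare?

We can trace the chain from the mimic to the network. More miR-205-5p means less VEGFA made by the ARPE-19 cells, so less accumulates over 48 hours, and equal volumes of medium deliver a weaker stimulus to the endothelial cells.

Could transfection toxicity give us the same result by leaving fewer secreting cells? It would have to affect the miR-205-5p wells substantially more than the control-mimic wells, yet both receive the same lipid and RNA dose. Assuming roughly 2 ml per well, 30 pmol is about 15 nM, an ordinary, usually well-tolerated concentration. The untransfected wells will reveal any general reagent effect, and normalised qRT-PCR and Western signals will show whether VEGFA falls per cell.

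We might also wonder whether other factors in the medium or Matrigel could hide the difference. They will support some tubes in both groups, but they would have to saturate the response to erase it, which is unlikely given that secreted VEGFA promotes tube formation here.

We therefore expect medium from miR-205-5p-treated cells to produce sparser, less connected networks with shorter total tube length than control-mimic medium, which should resemble untransfected medium. Tube formation should be reduced but not abolished.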